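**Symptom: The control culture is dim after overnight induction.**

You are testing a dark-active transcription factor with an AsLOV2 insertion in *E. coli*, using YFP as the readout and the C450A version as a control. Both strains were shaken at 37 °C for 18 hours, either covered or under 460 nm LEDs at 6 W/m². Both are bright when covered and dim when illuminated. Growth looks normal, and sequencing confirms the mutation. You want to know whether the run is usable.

**Likely cause:** The control has switched too. Although C450A cannot form the cysteine adduct, long illumination can still drive it into a lit-like state, possibly through flavin photoreduction. Your dose was 6 W/m² × 64,800 s, or about 390 kJ/m², at which a drop of roughly tenfold or more is plausible. Discarding the run as an artifact could mean discarding real photoswitching.

**Checks:** Measure the temperature inside an illuminated tube, since slight warming gives the same symptom. Repeat with an insert-free factor and a strain lacking the factor, and add a covered 41 °C set to show the off state. Express YFP per unit density and divide the covered 37 °C value by each treated value. If temperature holds, the insert-free strain stays bright and the mutant nears background, accept the light response as real.

**Remedy:** Use the insert-free strain to judge nonspecific effects overnight. Rely on C450A for brief handling only, unless a duration series shows that it tolerates your schedule. No safe dose threshold has been established.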